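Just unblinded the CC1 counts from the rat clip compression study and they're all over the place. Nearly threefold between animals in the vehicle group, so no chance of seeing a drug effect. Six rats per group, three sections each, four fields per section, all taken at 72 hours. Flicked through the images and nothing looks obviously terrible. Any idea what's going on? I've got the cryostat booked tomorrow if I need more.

Most likely it's sampling. Oligodendrocyte loss changes steeply with distance from the clip, so three unmatched sections could easily give that spread. Next come uneven injury severity and CC1 labelling reactive astrocytes.

Tonight, plot counts by section and position. Scatter within rats points to sampling, while consistently low rats suggest level or severity, so check surgery order, clip used and any day 1 BBB scores.

Tomorrow, cut serial sets through the lesion and find each epicentre with eriochrome cyanine. Have someone recode the slides, then count CC1/Sox10 double positives in fixed white matter regions at 1, 2 and 3 mm either side. If the spread persists and tracks lesion size, six rats can only reveal a large effect, so use that variance to size the next cohort.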